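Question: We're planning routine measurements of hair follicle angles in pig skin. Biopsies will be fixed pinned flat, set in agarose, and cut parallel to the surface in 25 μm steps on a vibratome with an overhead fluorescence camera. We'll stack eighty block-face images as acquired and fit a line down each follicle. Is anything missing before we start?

Best answer: Curling would be the first worry with skin, and fixing it flat addresses that.

Stacking as acquired, however, assumes that the specimen holds its place through every cut. Even an imperceptible slip, repeated in one direction, turns depth into apparent sideways travel. In two-photon tomography this can total a few hundred microns, probably driven by the blade. Whether your setup does so is unknown. If it does, follicles sloping with the drift will look more slanted, and those sloping against it more upright, so mounting direction could masquerade as a difference between biopsies.

Add fluorescent agarose spheres around the skin before you start. Try about 150 μm, so that each spans six cuts, and aim for a few hundred per image. Their centres should stay put from slice to slice. Match them across images, solve for the full set of plane offsets together, and plot these against depth, looking for a trend along the blade's path. Remove the offsets before fitting the follicles.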